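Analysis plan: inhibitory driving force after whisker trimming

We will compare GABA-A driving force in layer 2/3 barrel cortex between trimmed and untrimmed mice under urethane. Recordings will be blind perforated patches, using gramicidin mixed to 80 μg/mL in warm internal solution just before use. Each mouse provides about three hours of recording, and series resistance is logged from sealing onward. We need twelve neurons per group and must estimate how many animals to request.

Animal numbers will assume a 10-minute perforation allowance per seal. With this solution, usable patches open within about that time, and those still above 100 MΩ reportedly never become usable, so we will then replace the pipette. Borrowing the 30–60 minute allowance from slices would lose 20–50 minutes per failure and inflate our request. Mice per group will equal twelve divided by the usable neurons per pilot session, rounded up. Because the cutoff rests on limited experience, we will plot pilot resistance curves and check whether successes crowd the deadline.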